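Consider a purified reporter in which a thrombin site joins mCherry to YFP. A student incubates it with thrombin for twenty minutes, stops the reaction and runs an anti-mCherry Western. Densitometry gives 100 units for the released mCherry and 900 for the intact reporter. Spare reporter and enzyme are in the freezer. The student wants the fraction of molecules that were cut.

A band's intensity is the number of molecules loaded multiplied by their signal per molecule, which depends on transfer, retention and antibody binding. Call that response a for free mCherry and b for the fusion. If a fraction f of N molecules is cut, the product gives P = afN and the precursor gives U = b(1 − f)N.

Writing k = a/b gives P/U = kf/(1 − f), so f = P/(P + kU).

The familiar P/(P + U) therefore holds only when k is 1, which linear exposure cannot establish. Free mCherry can respond so weakly that this ratio falls severalfold short. The student's apparent 10% would mean 53% if k were 0.1.

To find k, blot equal amounts of completely cut and uncut reporter together. Their signals are aN and bN, so their quotient is k. Too little is known to borrow another laboratory's value.

Confirm the result with an anti-GFP blot for the YFP half and with FRET loss scaled between those controls. Until checked, 10% remains a possibly large underestimate.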